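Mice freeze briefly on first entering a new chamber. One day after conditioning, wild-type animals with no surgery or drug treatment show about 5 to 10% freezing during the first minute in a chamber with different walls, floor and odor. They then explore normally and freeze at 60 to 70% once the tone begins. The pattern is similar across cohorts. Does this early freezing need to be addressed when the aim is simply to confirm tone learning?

No. Freezing of 5 to 10% is a normal baseline in a new chamber after conditioning, reflecting brief caution, mild generalization or pauses scored as freezing. A rise to 60 to 70% with the tone, repeated across cohorts, is the pattern expected from good tone learning.

Keep the protocol as it is. Allow two to three minutes before the first tone, use the same pre-tone window for every mouse, and report baseline and tone freezing side by side with a within-animal comparison. There is no need for extra habituation or baseline subtraction.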